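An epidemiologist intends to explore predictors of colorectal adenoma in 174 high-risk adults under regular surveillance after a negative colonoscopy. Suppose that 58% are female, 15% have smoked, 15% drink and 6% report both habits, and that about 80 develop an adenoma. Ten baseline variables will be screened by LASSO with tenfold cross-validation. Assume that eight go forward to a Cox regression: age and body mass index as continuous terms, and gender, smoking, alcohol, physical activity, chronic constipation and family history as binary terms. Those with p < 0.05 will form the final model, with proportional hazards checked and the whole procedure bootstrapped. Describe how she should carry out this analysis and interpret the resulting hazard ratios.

A Cox coefficient responds to differences between people who have an adenoma detected and those still at risk, after accounting for the other predictors. Correlated habits could therefore hide or borrow each other's signal. Here, 6% both smoke and drink, against about 2% expected under independence, giving a correlation near 0.29. That implies a variance inflation factor of about 1.1 and standard errors only 5% wider. Even if every smoker were male, the correlation with gender would be about 0.5. Serious instability generally needs multiple correlations around 0.9, which is implausible for these variables.

The recorded event is detection at colonoscopy, so more frequent examination could mimic faster adenoma development. Under regular surveillance this should be minor, unless schedules differ substantially by predictor. Widely spaced visits would favour a discrete-time or interval-censored sensitivity analysis.

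If no predictor mattered, ten candidates would still offer up to roughly a 40% chance of one nominally significant result, and selected hazard ratios would tend to be exaggerated. Bootstrapping the whole procedure addresses this by revealing selection instability and optimism. About 80 events for eight terms is modest but workable for exploration.

She can proceed as planned. Time should run from the negative colonoscopy to first adenoma, with censoring at the last clear examination. She should run a Cox LASSO on standardised predictors, fit the eight retained terms, refit those with p < 0.05, and check Schoenfeld residuals and the linearity of age and body mass index. Every selection step should be repeated in each bootstrap sample, with selection frequencies and optimism-corrected concordance reported. Each hazard ratio is an adjusted association with the detection rate, per year, per kg/m², or against the reference category, and should be presented with its interval as exploratory and not causal. With only about 26 smokers and 26 drinkers, ratios below roughly 1.8 will usually miss significance, so omission does not establish absence of an effect.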